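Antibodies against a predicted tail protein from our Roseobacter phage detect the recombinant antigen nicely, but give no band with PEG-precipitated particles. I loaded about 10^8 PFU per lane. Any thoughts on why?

You're probably loading too little. For a 50 kDa protein at 3 to 18 copies per virion, 10^8 particles contain only 25 to 150 pg, below the limit of many Westerns.

Aim for 10^10 to 10^11 PFU per lane. Remove residual PEG, which distorts gels, by chloroform extraction if your phage tolerates it, then pellet the particles or band them in CsCl and dialyze. Run 10 pg to 10 ng of recombinant antigen alongside to measure your detection limit, and spike some into a phage sample to check for interference. A clear major capsid band on Coomassie is a useful loading check.

If it's still blank, the protein may be stuck in a complex or transferring poorly. Some tail fibers and spikes stay trimeric in SDS, so boil for 10 minutes with reducing agent and blot the whole gel, including the stack. If your antigen was only a fragment, check that it isn't a region removed during maturation, such as a C-terminal chaperone domain.

The protein could also be an assembly factor that never enters the particle. A band in late-infection cells, but none in amply loaded virions, would favor that. Mass spectrometry of purified particles is the best fallback, and will also show whether the antibody is worth pursuing. If the protein is absent there too, check whether its structural matches and neighboring genes fit a tail role, since even a confident annotation can come from a misnamed database family.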